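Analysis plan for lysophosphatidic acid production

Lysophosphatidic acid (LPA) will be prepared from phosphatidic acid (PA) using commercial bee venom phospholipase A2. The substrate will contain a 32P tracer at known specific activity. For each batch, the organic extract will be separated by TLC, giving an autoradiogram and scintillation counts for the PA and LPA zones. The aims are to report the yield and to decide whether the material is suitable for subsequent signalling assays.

Rationale. Disappearance of PA will not be accepted as yield, nor a single radioactive spot as evidence of purity. With fluorescent ether-linked PA, this digestion can give an additional product that migrates as monoglyceride, possibly through a contaminating phosphatase. Its extent, and its occurrence with ordinary diacyl PA, are unknown. Monoglyceride carries no 32P and free phosphate partitions into the aqueous phase, so neither would appear on the autoradiogram. A fatty acid control in the later assays would not account for the extra lipid.

Pilot. Before production, unlabelled PA will be incubated under production conditions in the presence and absence of enzyme. The two extracts will share one plate with a monoglyceride standard, loaded at the minimum amount judged relevant to the signalling assays. The plate will be developed in hexane/diethyl ether/acetic acid (approximately 60:40:1), which resolves neutral lipids, and visualized with primuline.

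Plate acceptance. The standard must be detectable and separated from the PA and LPA at the origin. Inadequate migration will be corrected by raising the ether content. A plate with no visible standard will not be scored.

Quantification. Counts from the LPA zone will be corrected for background and counting efficiency, then converted as follows:

Recovered LPA (nmol) = LPA dpm / (S × f)

Here f is the fraction of the extract applied, and S is the specific activity of the starting PA in dpm/nmol, multiplied by 0.5^(t/14.3) for the t days since it was determined. Percentage yield will be 100 times recovered LPA divided by starting PA. All assay concentrations will be based on recovered LPA.

Release of material. If monoglyceride is absent from both pilot extracts, production will go ahead unchanged. If it is present in both, production will wait until the substrate and handling have been examined. If it is confined to the digest, each batch will be purified by preparative TLC, checked again by staining and recounted before release.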